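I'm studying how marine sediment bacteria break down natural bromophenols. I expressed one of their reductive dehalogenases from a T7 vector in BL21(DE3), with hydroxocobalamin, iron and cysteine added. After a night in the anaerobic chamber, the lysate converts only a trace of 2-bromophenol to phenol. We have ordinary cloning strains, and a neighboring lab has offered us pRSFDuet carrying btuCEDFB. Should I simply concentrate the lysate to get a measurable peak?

Reclone under trc and express in DH5α first. It can yield far more active dehalogenase than BL21(DE3), even without extra B12 transport, whereas concentrating cannot repair poorly assembled enzyme.

Accept the plasmid too. Despite its T7 promoters and DH5α's lack of T7 polymerase, it can about double cobalt loading and activity, possibly because its many copies each allow a little transcription.

The evidence covers few enzymes, so check yours. Measure phenol formed anoxically per amount of cells in both hosts carrying identical plasmids, and include empty pRSFDuet as a control.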